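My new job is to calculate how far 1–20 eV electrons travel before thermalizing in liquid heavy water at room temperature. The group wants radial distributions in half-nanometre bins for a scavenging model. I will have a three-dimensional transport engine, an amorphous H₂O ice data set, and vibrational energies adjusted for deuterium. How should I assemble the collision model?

The available data are two steps from my target, in isotope and in phase, and only one step has been allowed for. Correcting the conspicuous difference can make a borrowed model feel tailored while leaving a larger mismatch untouched.

In ordinary liquid water, ice elastic values can scramble direction too slowly, even when used properly as isotropic momentum-transfer values. Distances then come out too long over just my energy range, and no uniform rescaling fixes them all. The origin is unknown and laboratories' findings are mixed. For heavy water I have only a suspicion, but I could end up presenting an inflated distribution as an isotope effect.

I'll therefore build an ordinary-water version first, using liquid-derived elastic mean free paths with their matching angular distributions, and keeping ice for vibrational losses. I'll check it, alongside an all-ice version, against photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation of 7–8 nm at 8–14 eV. That should show whether the problem arises in my engine.

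Only then will I put in the deuterium losses. Carrying the liquid elastic data over is itself an assumption, so I'll label the distributions provisional until I can compare them with photoinjection and radiolysis distances for heavy water.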